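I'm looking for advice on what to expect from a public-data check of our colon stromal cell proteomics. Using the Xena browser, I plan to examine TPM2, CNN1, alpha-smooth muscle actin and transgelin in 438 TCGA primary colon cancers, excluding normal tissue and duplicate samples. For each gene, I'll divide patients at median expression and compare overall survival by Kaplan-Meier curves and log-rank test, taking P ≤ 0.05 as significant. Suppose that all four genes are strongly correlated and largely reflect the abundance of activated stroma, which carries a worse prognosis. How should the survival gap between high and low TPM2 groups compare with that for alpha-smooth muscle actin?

If TPM2 and alpha-smooth muscle actin (ACTA2) both track activated stroma, their median splits will put mostly the same patients in the high groups. Both comparisons then measure nearly the same prognostic contrast.

A misleading result would most plausibly arise at the split, where patients near the median change sides between genes. Another threshold could reorder the markers, but the median is fixed in advance and applied equally. To create a substantial true difference, the genes would need quite different relationships with risk, which the premise makes unlikely. The patients who switch groups mostly have intermediate stromal content and should have similar prognoses.

Chance can still make the results look different. With roughly a hundred deaths, a hazard ratio has a 95% interval spanning about 1.5-fold either way, so similar effects could give P values of 0.03 and 0.10. That would not show that one marker is better.

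The survival gaps should be about the same size and in the same direction, with high expression predicting worse survival for both genes. Hazard ratios and their intervals are the appropriate comparison. Agreement would reflect one shared stromal signal, without establishing a separate prognostic contribution from TPM2.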